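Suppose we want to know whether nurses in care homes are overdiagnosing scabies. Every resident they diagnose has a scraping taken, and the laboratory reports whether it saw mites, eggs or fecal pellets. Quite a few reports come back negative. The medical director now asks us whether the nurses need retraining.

Before judging the nurses, think about what reaches the slide. The scalpel chops mites up, and larvae leave broken shells behind. A laboratory recognising only whole specimens and pellets could lose up to a third of its confirmations, although that estimate is tentative. Correct diagnoses then look wrong. So give the microscopists reference pictures and two extra columns, one for separated mouthparts, body pieces and legs, another for split shells and shell pieces. Reread whatever slides remain, and see how many negatives turn positive. And remember, even a truly empty scraping cannot rule scabies out.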